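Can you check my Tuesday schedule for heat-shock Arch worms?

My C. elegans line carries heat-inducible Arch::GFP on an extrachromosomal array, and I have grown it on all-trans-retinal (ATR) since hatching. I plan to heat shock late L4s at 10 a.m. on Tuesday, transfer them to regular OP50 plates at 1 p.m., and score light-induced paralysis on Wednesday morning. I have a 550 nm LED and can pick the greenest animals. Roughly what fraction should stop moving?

Keep the worms on ATR until you score them on Wednesday. With the 1 p.m. transfer, you should expect essentially none to stop.

Growing up on ATR does not leave a useful reserve. The free supply apparently becomes inadequate within about 6 hours of withdrawal. Arch activity is only just appearing 6 hours after heat shock and takes about 12 to develop fully, so even your extra 3 hours of feeding ends too soon. Picking the greenest worms will not help, because unloaded Arch::GFP is just as bright.

Here is the schedule I would use.

1. Seed plates with bacteria containing 500 µM ATR.
2. Heat shock the late L4s at 37°C for 30 minutes. Return them to ATR plates at 20°C in the dark.
3. Score between 10 p.m. Tuesday and 10 a.m. Wednesday, when around nine in ten should respond. By Friday, only a minority will.
4. If you need regular plates, transfer at 10 a.m. Wednesday. Retinal already bound to Arch keeps it working for at least another day. Pilot any withdrawal between 3 and 24 hours separately.
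5. Divide your LED's power at the plate by the illuminated area, and run an intensity series. About half should stop at 2–5 mW/mm² and nearly all at 11–16 mW/mm².
6. Run continuous-ATR and never-ATR groups alongside any withdrawal group. Your original schedule should resemble never-ATR.
7. If a batch missed its ATR, supply it at 24 hours and wait at least 3 hours before testing. Do the same for fluorescent nonresponders, since a restored response points to missing cofactor.

The evidence for these timings is thin, and depletion is inferred from behavior. Arrays are also mosaic, and a moving worm may still be weakly silenced. Recheck the timing if you change the stage, temperature, dose or opsin.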